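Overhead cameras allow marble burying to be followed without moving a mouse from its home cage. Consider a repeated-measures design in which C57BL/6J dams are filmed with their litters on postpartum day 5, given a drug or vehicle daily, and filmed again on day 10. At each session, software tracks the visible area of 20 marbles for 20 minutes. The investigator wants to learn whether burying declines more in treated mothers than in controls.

This design needs one change before filming begins: the litter must leave for both sessions. A dam with her pups typically buries about one marble. Neither precise imaging nor using each animal as her own control can reveal a decline in a behavior that is already almost absent. The home cage can stay, because separation raises burying in familiar and unfamiliar cages alike.

Equalize the litters and provide 5 cm of sawdust. Thirty minutes before adding marbles, take the pups to a warmed nest in another room, beyond the reach of their ultrasonic calls. Have the software count marbles at least two-thirds covered. Compare day 10 counts between treatments, adjusting for day 5 counts, and check for sedation. Call the outcome burying during pup separation.

The evidence is narrow and concerns dams near peak lactation, so first film untreated dams with and without pups at both ages. The gap between the means approximates the decrease available to a drug. Select the dose in lactating animals too, since repeated low-dose citalopram can nearly abolish burying in separated dams while leaving females that have never given birth unaffected.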